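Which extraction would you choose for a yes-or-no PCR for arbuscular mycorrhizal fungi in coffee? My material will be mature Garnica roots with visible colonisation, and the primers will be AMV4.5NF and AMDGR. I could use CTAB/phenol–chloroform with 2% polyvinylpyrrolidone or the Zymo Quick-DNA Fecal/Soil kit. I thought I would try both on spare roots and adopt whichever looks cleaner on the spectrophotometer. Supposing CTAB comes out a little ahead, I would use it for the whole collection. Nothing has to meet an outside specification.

Choose the Zymo kit, and judge its extracts by whether they amplify. From mature, colonised Garnica roots it delivers the mycorrhizal band even with A260/280 around 1.1 and A260/230 around 0.3. CTAB extracts of such roots look slightly cleaner yet fail at the same nominal input, polyvinylpyrrolidone included. Your comparison would thus pick the wrong method. Whether CTAB leaves inhibitors behind or inflates the reading so that you over-dilute is unsettled.

Start with 250 mg of ground root per preparation, and do not skip the kit's inhibitor-removal filter. For a working reaction, bring the DNA to 20 ng/µL by absorbance and add 2 µL to a Taq mix with a final volume of 25 µL and each primer at 1 µM. Cycle 35 times through 45 seconds at 95 °C, 45 seconds at 58 °C and 60 seconds at 72 °C.

Preparations with good ratios need no preliminaries. Before giving up on one with poor ratios, assign it eight tubes. Four receive the stock or its 1:10, 1:50 or 1:250 dilution. The other four receive the same plus a spike, meaning a little target DNA that you know amplifies. Trust the gel only if a spike-only control is positive and a no-template control is blank.

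When no unspiked tube amplifies, the spiked ones tell you what to do. Suppression of the spike calls for cleanup or a new extraction, and greater dilution is worth trying beforehand only if suppression persists at 1:250. If the spike comes through at full strength even in the stock, there is little or no target, so examine the roots for colonisation and prepare new DNA.

When any unspiked tube shows a product of about 300 bp, the preparation is usable. Have one product sequenced to verify what it is, and run your screen at the dilution that produced it.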